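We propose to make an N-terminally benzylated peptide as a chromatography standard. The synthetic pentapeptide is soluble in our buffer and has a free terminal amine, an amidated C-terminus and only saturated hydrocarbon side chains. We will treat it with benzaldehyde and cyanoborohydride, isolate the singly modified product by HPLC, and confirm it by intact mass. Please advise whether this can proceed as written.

Incomplete conversion is the usual objection, but your HPLC step removes the starting peptide.

I also considered whether the treatment could generate an impostor that your final measurement would accept. PCR can do this, yielding a spliced-size product from an unspliced plant template, probably because of hairpins. In protein labeling, even reagents sold as terminus-specific can attach elsewhere, so a mass showing one addition may overstate the desired conjugate.

That requires a second group able to take the label, and your peptide has none. Hydrocarbon side chains and amides do not undergo reductive alkylation under these mild aqueous conditions. Only the terminal amine can react, and a second benzyl on that nitrogen would give a plainly different mass. One addition therefore does identify the site. Proceed as written, and accept the purified product on its intact mass.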